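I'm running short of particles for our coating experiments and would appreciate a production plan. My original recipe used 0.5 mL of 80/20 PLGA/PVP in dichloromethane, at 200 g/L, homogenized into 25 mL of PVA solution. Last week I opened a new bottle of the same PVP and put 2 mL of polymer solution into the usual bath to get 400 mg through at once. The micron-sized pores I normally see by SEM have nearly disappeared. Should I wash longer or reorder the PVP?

Restore your oil-to-water ratio before doing either. You went from 2% to 8% v/v, and this formulation gives micron-scale pores only around 2–2.5%. They shrink or disappear from about 3%. One untested explanation is that slowly hardening droplets lose PVP before it can shape pores, in which case extra washing would achieve nothing.

Avoid overcorrecting, too. Your bath dissolves roughly 0.25–0.38 mL of dichloromethane, but the best oil volume is above that. Dropping to 0.25 mL would be expected to give submicron pores.

Here is what I would do.

1. Make your usual 200 g/L stock with the new PVP.
2. Set out four 25 mL baths of 0.5% w/v PVA. Inject 0.375, 0.5, 0.625 and 0.75 mL to cover 1.5%, 2%, 2.5% and 3%. The window's edges are not firmly established, so it pays to locate yours.
3. Homogenize each for one minute at a fixed speed between 10,000 and 13,000 rpm.
4. Leave them overnight at room temperature to evaporate. Freeze-dry, rinse out the PVP and retain the 40–100 µm fraction.
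5. Examine several particles per bath by SEM and look for residual PVP by FTIR. If the pores return near 2%, keep the bottle.
6. For production, allow 50 mL of bath per milliliter of oil. The safest way to process 400 mg is four of your original batches. A single 100 mL bath has the right ratio, but it alters mixing and evaporation, so you would need to repeat the ratio series at that scale.

Should you later need bigger pores, increase the PVP fraction while holding 2%. A 0.5–3 minute etch in 0.25 M sodium hydroxide and ethanol (30/70 v/v), stopped by fiftyfold dilution in water, opens them further. It is no dependable remedy for last week's batch, and extending it to five minutes can ruin the cores.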